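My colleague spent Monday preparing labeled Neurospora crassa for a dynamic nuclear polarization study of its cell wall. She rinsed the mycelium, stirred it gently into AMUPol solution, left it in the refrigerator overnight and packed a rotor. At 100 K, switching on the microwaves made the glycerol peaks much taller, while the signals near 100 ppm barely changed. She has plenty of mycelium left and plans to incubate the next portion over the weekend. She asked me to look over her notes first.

The weekend incubation is unlikely to help. She should grind the next portion in the radical solution.

Her glycerol peaks show that the radical and microwaves work. The unchanged anomeric peaks show that polarization is missing the wall, probably because the radical cannot approach its tightly packed, partly water-repelling polymers unaided. Intact mycelium can stay unenhanced regardless of soaking time, whereas ground material can gain around thirtyfold. Since averaging time falls with the square of that gain, an hour's experiment on a good sample could take over a month on hers.

I recommended that she start with fresh 10 mM AMUPol in 60:30:10 d8-glycerol/D2O/H2O by volume. She should put about 5 mg of washed, moist mycelium in a small mortar, add 50 µL and grind thoroughly for a timed 10–15 minutes. This is the change that matters, and a quick knead will not replace it. About 3 mg of the wet paste then goes into a 3.2 mm sapphire rotor for cooling to about 100 K.

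Before reserving more time, she should collect matched carbon cross-polarization spectra and divide the microwave-on intensity at 99–105 ppm by the microwave-off intensity. She should also measure the buildup time there. A ratio around 30 and a buildup of 3–5 seconds would indicate good distribution. A low ratio with slow buildup or strong solvent enhancement calls for more grinding. If even the solvent gains nothing, she should examine the radical and microwave delivery.

Her wish to preserve the wall is reasonable, and she can address it by comparing ordinary spectra of ground and unground material. Her fresh cells might also reduce some radical, for which thorough washing and a chilled mortar come before any cut in grinding time. The timing and targets are not well established across fungi, so she should treat them as starting points and judge by her own wall peaks.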